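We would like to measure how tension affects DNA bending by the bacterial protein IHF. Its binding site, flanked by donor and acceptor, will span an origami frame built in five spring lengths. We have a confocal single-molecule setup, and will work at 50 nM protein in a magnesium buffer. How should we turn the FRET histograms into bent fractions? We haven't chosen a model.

Your measuring device shares the solution with the reaction, so the protein encounters it as well as the target. Whenever that is so, a before-and-after comparison lumps the target's response together with anything that arises between additive and device.

Origami frames with TATA-binding protein can give a population of unknown origin at about E = 0.4–0.5, which is missing if either frame or protein is left out. IHF may or may not do likewise. If it does, scoring those events as bent would inflate the smallest fractions most, making IHF seem too tolerant of tension.

Let a frameless sample decide the model. Measure the identical labelled duplex with and without IHF to place the two real peaks, then the frames under matching conditions, including one with a severed spring. Middle density that occurs on the duplex or follows force needs investigating, with its area left free. If it is confined to frames and constant among them, treat it as background. Fit protein-free data with one Gaussian and IHF data with three, fixing the middle area from normalised histograms whose outer peaks are well separated. Then report A_bent/(A_bent + A_unbent), listing the background separately.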